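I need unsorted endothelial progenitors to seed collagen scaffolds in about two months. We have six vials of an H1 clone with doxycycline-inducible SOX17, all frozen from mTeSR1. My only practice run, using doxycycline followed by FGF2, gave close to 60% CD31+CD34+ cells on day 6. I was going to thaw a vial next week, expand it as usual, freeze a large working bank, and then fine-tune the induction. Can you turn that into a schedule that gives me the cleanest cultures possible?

Switch the clone to albumin-free E8 before you make that bank. The medium used ahead of induction may decide whether about six or about nine cells in ten become double-positive. Banking in mTeSR1 and adjusting doses afterward would leave this factor untouched, and more FGF2 is unlikely to compensate.

In the first week, thaw into mTeSR1 with overnight Y-27632 and let the colonies recover. Then divide the culture, moving most of it into E8 and leaving a reference flask as it is.

Over the next two weeks or so, passage both about three times. The minimum needed is unknown, so treat this as a working figure. Freeze a few adapted vials.

In week four, convert both cultures side by side. Begin day 0 with Advanced DMEM/F12, GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline, and continue doxycycline for five days. Dissociate on day 2 and plate both at the same reduced density. From that day until collection, add FGF2 at 25–50 ng/mL. Set aside wells that receive no doxycycline and wells that receive no FGF2.

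Sample both cultures on days 5–8 for CD31/CD34 co-staining and VE-cadherin, and let the results fix your collection day. You need CD31 because partly converted cells can display the other two markers.

Repeat this in week five. The case for E8 rests on one laboratory's work with one embryonic line, and its mechanism is unresolved, so your own clone must settle the choice. Make the large bank in E8 if its advantage holds.

Use the remaining weeks for production. If you need more cells, expand them in EGM-2 with SB431542, where loss of CD34 is normal as long as CD31 and VE-cadherin persist. Before seeding, verify acetylated LDL uptake, tube formation and TNF-α-induced ICAM1. Whether the cells build perfusable vessels in your scaffolds will need its own test.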